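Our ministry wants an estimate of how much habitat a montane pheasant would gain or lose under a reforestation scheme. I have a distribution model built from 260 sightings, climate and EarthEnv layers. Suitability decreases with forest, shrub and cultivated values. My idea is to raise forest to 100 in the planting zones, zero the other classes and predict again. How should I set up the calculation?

EarthEnv values come from pooling classified maps, so middling forest can mean partial canopy or conflicting labels. Your uniformly falling curves may reflect that conflict. Setting forest to 100 also simulates perfect agreement, which could produce a spurious habitat loss.

First map the top score in each cell across every class except open water, including those you didn't fit. Overlay suitability, and compare sightings with background points.

If the best cells have comparatively low top scores, postpone the estimate. Establish what grows there from fieldwork or independent high-resolution images, and rebuild the scenario on measured cover.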